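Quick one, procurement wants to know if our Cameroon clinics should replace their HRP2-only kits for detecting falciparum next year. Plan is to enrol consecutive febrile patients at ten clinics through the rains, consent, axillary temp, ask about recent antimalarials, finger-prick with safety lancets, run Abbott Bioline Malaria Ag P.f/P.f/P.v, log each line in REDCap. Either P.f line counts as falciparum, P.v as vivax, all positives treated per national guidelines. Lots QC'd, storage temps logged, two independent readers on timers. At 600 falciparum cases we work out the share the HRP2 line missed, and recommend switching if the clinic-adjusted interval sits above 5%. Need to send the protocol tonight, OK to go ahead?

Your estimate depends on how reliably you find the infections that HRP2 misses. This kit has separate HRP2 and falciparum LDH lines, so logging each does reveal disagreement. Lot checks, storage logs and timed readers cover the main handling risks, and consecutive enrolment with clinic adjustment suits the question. But must an LDH-only result be falciparum? Cameroon also has malariae and ovale, which make related LDH enzymes and no HRP2. If they trigger that line, you would record each as an HRP2 failure, and both readers would agree. Your threshold is only 30 cases in 600, so a few dozen such infections could prompt a needless switch. Evidence on this cross-reaction is mixed, so you need to check it locally.

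Send the protocol tonight with two amendments. First, code that pattern as "malaria positive, species unresolved", while still treating promptly. Second, collect consented dried blood spots before treatment and resolve those cases by four-species PCR. Count only confirmed falciparum as HRP2 misses when applying your 5% rule.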